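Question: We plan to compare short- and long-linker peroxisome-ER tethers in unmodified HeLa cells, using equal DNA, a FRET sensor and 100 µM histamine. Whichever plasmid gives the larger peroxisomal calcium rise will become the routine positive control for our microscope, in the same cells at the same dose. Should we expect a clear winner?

Best answer: You're topping up something that cells provide for themselves, which often narrows differences. In bacteria, background iron can make a mutant sensitive to manganese scarcity grow like wild type, possibly by replacing the missing metal.

Native ACBD5 contacts probably do something comparable for tethers, so both of yours may raise uptake with little between them. Linkers can also change targeting and peroxisome position. Someone studying spacing would have to match those and deplete ACBD5.

Those effects mislead only if you use the ranking to explain a mechanism or predict performance in another background. You'll use the plasmid under exactly the conditions of the test, so they are part of the performance you want to measure. Run the comparison as planned across independent transfections, and pick the larger reproducible rise. If they tie, use either.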